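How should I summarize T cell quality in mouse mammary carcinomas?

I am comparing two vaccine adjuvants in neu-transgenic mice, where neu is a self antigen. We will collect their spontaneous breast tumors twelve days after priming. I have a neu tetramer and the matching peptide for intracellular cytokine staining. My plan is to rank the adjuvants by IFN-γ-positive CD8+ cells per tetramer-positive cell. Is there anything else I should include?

I would change the ranking score, because it could reward whichever adjuvant produces the cells that are hardest to stain. A T cell needs enough receptors of sufficient affinity to stay labeled with tetramer. Self-reactive cells newly arrived in a tumor may fall short, yet make a little IFN-γ when soaked in peptide. They then enter your numerator while vanishing from your denominator.

Start by taking blood and spleen from every mouse, and perfuse before removing tumors. Split each suspension. Stain one part with tetramer without stimulating it. Culture the rest for five hours with about 1 µg/mL peptide and CD107a antibody, adding brefeldin A an hour in. Draw the gates wide enough for responders that have downregulated CD3 and CD8.

Next, remove each assay's background and display the two percentages side by side for each adjuvant. Compute relative detection as % tetramer-positive / % IFN-γ-positive. Blood near one with tumor below one suggests that tetramer is overlooking cells in the tumor. The reciprocal is not a functional fraction.

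Base your quality ranking on two other readouts. First, dilute peptide in tenfold steps, verify that the response levels off, and express every point relative to that sample's highest dose. A curve that sags at intermediate concentrations reveals poorer functional avidity. Second, gate on IFN-γ producers and compare their brightness, TNF-α coproduction, and surface CD107a. Use spleen as well as blood for reference, since circulating cells can be partly impaired in tumor-bearing mice.

Finally, run some spleen through your tumor dissociation to check for damage, and stain unstimulated cells for TCR. A mismatch between assays cannot by itself tell you whether density or affinity is responsible.

This reasoning rests on limited melanoma evidence and an inferred mechanism, so measure the gap in both of your groups. There is no standard correction, strong receptors or lengthy exhaustion may flip the direction, and some cells may escape both assays.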